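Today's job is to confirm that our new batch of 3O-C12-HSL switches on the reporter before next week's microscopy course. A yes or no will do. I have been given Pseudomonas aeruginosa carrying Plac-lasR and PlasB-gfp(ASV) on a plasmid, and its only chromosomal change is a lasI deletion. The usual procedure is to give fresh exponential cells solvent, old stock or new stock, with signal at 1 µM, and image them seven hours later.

Could good signal leave these cells dark? That can happen when chromosomal lasR is missing and Plac-lasR supplies too little receptor, although labs' findings are mixed. My strain lacks only lasI, so its native receptor remains, and the old stock will check that it responds. Seven hours allows for slow GFP accumulation. I would need a broad dose series to claim saturation, but I am only asking whether the batch is active. I'll follow the procedure as written and answer yes if both stocks give fluorescence clearly above solvent.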